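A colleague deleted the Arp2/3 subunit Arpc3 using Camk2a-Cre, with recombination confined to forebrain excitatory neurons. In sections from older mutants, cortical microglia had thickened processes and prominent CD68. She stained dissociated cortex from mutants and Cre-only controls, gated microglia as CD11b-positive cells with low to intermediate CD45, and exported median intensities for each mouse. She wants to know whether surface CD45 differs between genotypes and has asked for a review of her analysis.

Her conventional gate suits this experiment. Identification by CD11b becomes a particular concern when microglia themselves lose Arp2/3 during development. Such cells can look reactive yet stay CD45-low, with some losing enough CD11b to drop out of the usual gate. Here, recombination is confined to neurons. The microglia retain Arp2/3 and are responding to their surroundings, so that concern does not apply.

She can complete the analysis in the ordinary way.

1. Confirm that both genotypes were dissociated, stained and acquired together with identical settings. Use single-stain controls for compensation and fluorescence-minus-one controls to locate background.
2. Remove debris, doublets and dead cells, and select CD45-positive events. Exclude cells bearing CD3, CD19, Ly6C or Ly6G. This exclusion matters especially for her question, because contaminating leukocytes could pass for microglia with increased CD45.
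3. Keep the gate around CD11b-positive cells with low to intermediate CD45, and apply it to every sample. Leave enough room above the control population that a modest upward shift is not clipped.
4. Record the event count and the median CD45 and CD11b intensities for each mouse. A median is a suitable summary of a single population.
5. Compare mutants with age-matched Cre-only controls, treating each mouse as one replicate. Report the difference with a confidence interval, and account for staining day if there were several batches.
6. Quantify CD68 within IBA1-positive cells in sections from the same cortical region, so that the histology and cytometry describe comparable tissue.

If the population moves toward higher CD45, she can read that as consistent with a microglial response to the neuronal defect. If it does not, the CD68 observation still stands, since the two markers need not change together. Her existing gate and per-mouse medians will answer the question.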